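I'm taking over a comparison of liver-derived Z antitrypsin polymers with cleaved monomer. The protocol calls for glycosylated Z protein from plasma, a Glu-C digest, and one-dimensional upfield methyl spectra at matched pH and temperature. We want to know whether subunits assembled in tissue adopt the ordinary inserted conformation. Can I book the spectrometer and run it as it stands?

"Ordinary" here means whatever our digest produces. When a standard has an oddity of its own, the specimen inherits the blame, especially if only a few signals can be read.

Glu-C cuts at P5–P4, giving an inserted strand four residues short and methyl shifts of up to 0.3 ppm. The affected valines are among the few I'll resolve, so I could mistake them for a distortion acquired in the liver. The artefact is well established in comparisons with heated polymer, while the liver evidence rests on fewer peaks.

Before booking, I need a reference cut at P1–P1′ with chymotrypsin. I'll request extra plasma protein to cover losses as covalent complex, pilot an overnight 37 °C digest at 1:1.5 enzyme to antitrypsin by moles, then quench and purify by anion exchange. I'll compare valines 145, 173, 311 and 321 against both references. Any mismatch due to strand length should disappear with the chymotrypsin product.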